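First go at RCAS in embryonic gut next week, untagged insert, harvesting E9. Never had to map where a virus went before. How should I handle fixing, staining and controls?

I'd map the virus on cryosections by its envelope protein, gp85. The customary Gag antibodies (AMV-3C2, anti-p27) also detect endogenous Gag, which can mimic infected patches even in SPF embryos. How often this happens in gut is unknown. Endogenous envelope is subgroup E, so get antiserum specific to your vector's subgroup, usually A or B, or use an in situ probe against the subgroup-specific regions of gp85.

Dissect the gut in cold PBS, photograph it for orientation, and fix in 4 percent paraformaldehyde for about two hours at 4°C. Wash well, sink in 30 percent sucrose overnight, and freeze in OCT. Embed the regions in a known order, with an uninjected gut in the same block so both get identical staining. Cut at 12 to 14 µm onto several alternating slide sets.

Block for an hour in PBS with 5 percent goat serum and 0.1 percent Triton, then apply the chicken antiserum overnight at 4°C, starting at 1:5000 for anti-A. Wash three times, add fluorescent anti-chicken IgY at 1:500 for an hour, and counterstain with DAPI. Blood cells autofluoresce, so use far red and check an empty channel. HRP with DAB is a good alternative for permanent slides, provided you quench endogenous peroxidase.

These antisera aren't well validated, so titrate yours this week on infected DF-1 cells and stage-matched uninjected gut from the same egg batch. Any Gag-positive uninjected tissue should be envelope-negative. Add a slide without primary, since the secondary may bind the embryo's own IgY. For phenotypes, compare against embryos given RCAS-GFP or RCAS-AP at a similar titre.

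Envelope shows where the virus went but doesn't prove your insert is expressed, since RCAS can lose inserts. Confirm that on adjacent sections with an antibody to your protein or by in situ hybridisation. For in situs, keep solutions RNase-free and consider fixing a few guts overnight. Whole-mount staining gives a useful overview, but penetration is poor by E9, so don't rely on it for negatives.

Expect patchy infection, mostly mesenchymal if you target the splanchnic mesoderm. Score epithelium and mesenchyme separately in each region of every embryo. If signal is weak despite a good positive control, shorten fixation or use the probe. If you start with 3C2 (1:5 supernatant or 2 to 5 µg/ml concentrate, anti-mouse secondary) or rabbit anti-p27, confirm patches by envelope on adjacent sections. Endogenous Gag varies within a flock, so negative uninjected guts can't validate an injected one.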